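How can a strong response give a feeble reading? In yeast tests of protein binding, a real interaction sometimes switches on the reporter in only a few colonies, for unknown reasons. Pool the colonies and it looks marginal; score them singly and it stands out.

In vessel-lining cells, weak stimulation can activate the receptor TIE2 at cell junctions alone. Microscopy reveals this, while an extract of the entire cell reads near baseline, probably because idle receptor predominates. Both bulk methods mix responders with bystanders.

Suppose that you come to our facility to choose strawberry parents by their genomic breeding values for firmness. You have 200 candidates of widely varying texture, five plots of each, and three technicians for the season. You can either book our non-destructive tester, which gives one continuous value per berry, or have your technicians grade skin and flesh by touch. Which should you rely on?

One value per berry is another bulk measurement, in which a change in one part can fade. An inherited difference in skin resembles those few colonies or junctions, with the remaining fruit as bystander, so you could overlook a valuable parent. That mechanism is unproven and the evidence is limited, but touch can recover considerably more genetic signal.

We advise relying on your technicians. Train them together on two nine-point scales, one per tissue, and grade three ripe berries per plot on picking day, recording grader and date for adjustment. Take any instrument readings first. Choose parents on both grades unless the instrument proves as heritable and as predictive among your candidates.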